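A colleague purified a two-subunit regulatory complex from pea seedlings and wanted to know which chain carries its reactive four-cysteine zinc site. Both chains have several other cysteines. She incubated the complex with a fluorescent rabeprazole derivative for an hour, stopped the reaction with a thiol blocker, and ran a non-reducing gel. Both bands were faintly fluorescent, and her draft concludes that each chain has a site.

This gel cannot support that conclusion. The probe attaches through a disulfide, and free thiols had an hour to remove it or carry it to the other chain. Blocking them afterwards cannot put it back.

She should repeat the experiment with N-ethylmaleimide (NEM) present from the start. NEM caps free cysteines, while those bound to zinc largely escape and still capture the probe.

Working at room temperature in pH 7.5 buffer without reductants or chelators, she should mix 10 µL of complex at 0.2 mg/mL with 10 µL of fresh 40 mM NEM. After 10 minutes, she should add 10 µL of 3 µM probe, leaving the NEM in. Just 2.5 minutes later, the sample goes into non-reducing loading buffer.

If the label was migrating, one band should sharpen as the other fades. Evidence for this benefit is limited, and NEM can damage zinc sites, so she should try 0, 1, 10 and 50 mM and keep the lowest concentration that labels cleanly. Reducing a labelled aliquot should erase its signal.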